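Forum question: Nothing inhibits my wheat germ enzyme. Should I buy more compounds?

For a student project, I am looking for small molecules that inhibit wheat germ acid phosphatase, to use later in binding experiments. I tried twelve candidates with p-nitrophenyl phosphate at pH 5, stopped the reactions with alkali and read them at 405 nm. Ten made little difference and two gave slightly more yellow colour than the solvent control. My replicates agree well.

Best answer: Retest those twelve first, at pH 5 and in Tris at pH 8. Looking only where an acid phosphatase works best can hide inhibitors, and an apparent activator may inhibit at the higher pH. That behaviour has limited support from bacterial enzymes, so treat it as a possibility to check in wheat. Expect much less activity at pH 8, and increase enzyme or time until you get a measurable, linear rate. Compare each blank-corrected rate with the solvent control at that pH, and reject only compounds that inhibit in neither buffer.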